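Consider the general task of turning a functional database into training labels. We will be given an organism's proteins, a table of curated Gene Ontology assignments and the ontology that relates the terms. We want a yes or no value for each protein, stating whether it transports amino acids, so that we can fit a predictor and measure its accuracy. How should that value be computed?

Picture the data as a graph. Curators draw arrows from proteins to terms, and ontology editors draw is_a arrows from terms to broader terms. Ordinary propagation answers yes whenever a route leads from a protein to GO:0015171, amino acid transmembrane transporter activity.

An evidence filter tests only the first arrow on that route. A single bad arrow higher up can therefore turn a good annotation into a false label. Release 2025-03-16 has one, which carries glutamate-gated ion channels (GO:0004970) up to the transporters. It mislabels Arabidopsis AtGLR3.3, for which glutamate is the opening signal and inorganic ions are the cargo. How common such arrows are, whether this one persists, and how much it affects other species are open questions.

The procedure follows from where the fault sits.

First, enumerate GO:0015171 and everything below it, and ask of each contributing definition whether an amino acid crosses a membrane.

Second, and most importantly, discard GO:0004970 with all its descendants, plus any other branch failing that question. Descendants must go because their routes run through the same bad arrow.

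Third, answer yes only for proteins directly annotated to a retained term. Stored propagated labels may have travelled the bad route already. A protein with another valid route keeps its yes.

Fourth, group the positives by family and domain and examine unexpected groups, without treating rarity as proof of error.

Statistical screening can supplement this. For each standardized feature set, run an Isolation Forest on principal components explaining at least 95% of variance, and flag proteins anomalous in half or more of the sets. Some may be valid, so read their records and make purely statistical exclusions only within training folds.

Finally, compute labels from the same direct annotations with and without the branch, verifying that established carriers remain. If neither version includes channels, this pruning is dispensable. If channels disappear, prune. If some persist, prune and audit their other term's links and annotations. Although the known false label barely affects accuracy, use the corrected labels whenever the branch admits a channel.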